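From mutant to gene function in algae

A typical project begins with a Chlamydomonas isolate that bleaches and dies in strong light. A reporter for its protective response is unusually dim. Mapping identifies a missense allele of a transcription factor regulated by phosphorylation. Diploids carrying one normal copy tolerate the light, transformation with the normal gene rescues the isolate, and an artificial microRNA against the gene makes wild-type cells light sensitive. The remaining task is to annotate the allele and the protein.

The customary reading is that an activator has lost its function, but a protein jammed in a repressing state can pass all the same tests. A normal copy may mask it, and removing the factor also kills cells by preventing induction.

To separate these explanations, express the microRNA in the mutant. Include wild type and empty vectors, and check depletion. Return of reporter activity shows that the altered product was keeping it low. Light tolerance should rise no further than that of cells lacking the factor.

Then compare the allele with two independent nulls, including diploid combinations. A simple loss should never be more severe than a null. Measure native targets in nulls and wild type under both dim and strong light. Absent induction demonstrates a positive role, although normal basal expression leaves repression open. Test that by deleting the factor in an upstream kinase null. Restored basal expression, reversed by adding the factor back, indicates repression without signaling.

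The precedent is only one gene. If verified knockdown causes no reversion and no phenotype exceeds the null's, annotate the allele as loss of function.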